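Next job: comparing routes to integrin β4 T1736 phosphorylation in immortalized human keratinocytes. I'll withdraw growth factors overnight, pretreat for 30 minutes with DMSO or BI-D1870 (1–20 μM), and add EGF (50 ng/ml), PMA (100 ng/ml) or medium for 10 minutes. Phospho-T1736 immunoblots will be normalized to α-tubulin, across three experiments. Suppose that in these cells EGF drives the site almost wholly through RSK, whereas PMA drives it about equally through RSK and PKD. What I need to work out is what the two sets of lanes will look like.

Both stimuli should activate ERK and RSK within ten minutes, while PMA also activates PKD through PKC. Blocking RSK should therefore remove different shares of the two signals.

My first concern is whether BI-D1870 also blocks the PKD route. It competes with ATP and has off-target activity at micromolar doses, but to make the two series look alike it would have to suppress PKD or PKC almost completely at doses that inhibit RSK. Given its strong preference for RSK and the competition from cellular ATP, I think that unlikely. I would simply avoid attributing an extra drop seen only at 20 μM to RSK.

I also wonder about normalization. Tubulin works as a reference when the target's abundance and extraction are constant, as for a typical soluble protein. Keratinocyte β4 is partly anchored to keratin in hemidesmosomes, and stimulation loosens that attachment, so mild lysis could recover somewhat more from stimulated cells. Ten minutes should barely change total β4, though, and lysis in SDS removes the extraction concern. I would not expect it to erase the contrast.

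Finally, if PMA nearly saturated the site, PKD could compensate for lost RSK and leave more than half the signal. Nothing here indicates saturation, and it would only widen the difference from EGF.

So I expect faint bands with medium and strong bands with either stimulus plus DMSO. Across the EGF lanes, the band should fade with dose to about the unstimulated level, probably by roughly 5–10 μM. Across the PMA lanes, it should fade over a similar range and then level off at about half the induced signal, leaving a clear PKD-dependent band at the highest doses. Tubulin should stay even throughout.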